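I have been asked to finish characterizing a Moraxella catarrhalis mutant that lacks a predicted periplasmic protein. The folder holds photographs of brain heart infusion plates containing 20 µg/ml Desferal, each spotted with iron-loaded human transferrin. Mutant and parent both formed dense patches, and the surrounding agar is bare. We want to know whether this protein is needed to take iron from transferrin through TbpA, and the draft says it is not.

I should repeat this beside a tbpA deletion at 10, 20, 30, 40 and 50 µg/ml Desferal before keeping that sentence. Bare agar only shows that the medium cannot feed the cells. With just enough chelator to stop a lawn, even cells without TbpA can grow fully on transferrin, probably on released iron. An essential gene would then look dispensable.

I will spread 100 µl of each log-phase culture at OD600 0.05, without prior starvation, and spot 5 µl of 50 mg/ml iron-loaded protein alongside buffer and non-host transferrin. A concentration counts only if the receptor deletion fails while the parent grows strongly. I expect roughly 30–50 µg/ml, but that guidance rests on one strain and medium, so my controls decide. Lactoferrin gets its own series with an lbpA deletion.

Then I will test our mutant at both ends of each accepted range. Normal growth throughout would support the draft. Failure only at the top, or impairment on both proteins, would suggest an indirect contribution, which I would check by complementation and double mutants.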